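Uptake inhibitors are meant to reveal how DNA enters cells. When only rare cells take it up, however, an inhibitor can raise the total inside. The drug probably makes other cells leaky, and their gain overwhelms any loss in the few.

Light-scattering tests of antibiotic susceptibility have a related weakness. Near the inhibitory dose, some bacteria shift their spectra one way and others the reverse, so a susceptible culture can look resistant on average. In each case, adding opposed contributions conceals a real response.

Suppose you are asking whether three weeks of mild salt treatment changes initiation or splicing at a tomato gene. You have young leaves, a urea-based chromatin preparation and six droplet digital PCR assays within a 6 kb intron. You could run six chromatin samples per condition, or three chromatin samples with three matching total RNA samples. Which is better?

These assays may also sum opposed contributions. Nascent RNA thins toward the intron's 3' end. Excised introns (lariats), if degraded slowly from the 5' end, are most abundant there. Should enough survive washing, faster splicing would lower the ratio evenly and pass for reduced initiation. Retention is inferred from one plant gene and needs checking in tomato. Cancellation is unlikely in typical long mammalian introns.

Cells can be scored individually, but these droplets cannot distinguish the two RNAs, so choose the paired design.

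1. Tile both preparations from each harvest, calibrating across assays.
2. Examine control total RNA first. A 5'-to-3' decline implies degradation faster than elongation, so a total RNA salt/control ratio rising toward the 3' end indicates slower splicing. An ascending control profile reverses that reading.
3. Constrain elongation independently by polymerase profiling.
4. Fit both ratio profiles for initiation and splicing changes, with a lariat term and one chromatin retention fraction shared across conditions.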